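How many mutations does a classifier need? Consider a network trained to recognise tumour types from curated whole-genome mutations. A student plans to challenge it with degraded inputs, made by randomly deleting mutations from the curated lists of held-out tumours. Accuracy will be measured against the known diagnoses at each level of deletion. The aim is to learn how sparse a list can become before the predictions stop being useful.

The right analysis is a standard subsampling curve. Degraded input calls for a different investigation when it contains raw calls that failed quality filters. A single sequencing artefact can then cause most of the lost accuracy, and should be sought before the noise is assumed to be diffuse. Here, however, every input is a subset of a curated list. Deletion cannot introduce a failed call, so there is no such class to search for.

The procedure is as follows.

1. Decide what accuracy would count as useful before generating any results.
2. Freeze the network and score the complete held-out lists to obtain a baseline.
3. Choose retention fractions, such as one half, one quarter, one tenth and one hundredth.
4. At each fraction, sample that share of each tumour's mutations without replacement, giving every mutation the same chance. This preserves the expected proportions of the mutation classes.
5. Rebuild the features with the same code used in training, and predict the types.
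6. Repeat with, for example, twenty random seeds, and average the accuracy so that one lucky draw does not determine the result.
7. Obtain intervals by resampling patients, keeping each patient's repeated draws together. Draws from one tumour are not independent cases.
8. Plot accuracy against both the fraction and the number of mutations retained, overall and by tumour type. The same fraction leaves very different counts in lightly and heavily mutated cancers.

A decline along this curve measures the fixed network's sensitivity to having fewer mutations. It includes the loss of information and any reliance the network places on total mutation burden. For each tumour type, report the smallest tested level at which the lower end of the interval still meets the chosen accuracy.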